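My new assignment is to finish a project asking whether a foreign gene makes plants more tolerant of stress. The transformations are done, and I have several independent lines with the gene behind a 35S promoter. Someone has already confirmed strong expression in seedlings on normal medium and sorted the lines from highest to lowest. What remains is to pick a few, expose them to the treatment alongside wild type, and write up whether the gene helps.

What I need to know is how much transcript remains during treatment. A constitutive promoter doesn't guarantee that it lasts, and losing it could make me dismiss a helpful gene. I'll run qPCR on at least three independent stressed and control pools per genotype, matching the assay's conditions. My ranking will use stressed ΔCt, lowest first, where ΔCt is transgene Ct minus the mean Ct of stable references. Beside each phenotype I'll put the fraction retained, 2^−(stressed ΔCt − control ΔCt). A widespread drop would make a negative result inconclusive.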